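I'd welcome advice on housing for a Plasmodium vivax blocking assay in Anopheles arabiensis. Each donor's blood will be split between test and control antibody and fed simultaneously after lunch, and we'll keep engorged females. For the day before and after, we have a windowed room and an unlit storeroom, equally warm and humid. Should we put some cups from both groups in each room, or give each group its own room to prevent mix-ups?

Donors differ greatly in infectiousness, but splitting each sample takes care of that.

The real choice is whether location will coincide with treatment. Once it does, no analysis can separate the two, and equally full stomachs don't show that the locations were equivalent in other respects.

Your rooms differ in light. With controls in the storeroom, I'd suspect exaggerated blocking, and with the test group there, a useful antibody might be missed.

My reason is that Anopheles coluzzii kept dark from a few hours before feeding until the following morning are more often and more heavily infected with P. falciparum. This happens despite the same feeding hour and similar meal sizes, and remains unexplained. Your species pair is untested, so the direction needs verifying.

Take the first option, and equalise the lighting too. Use matching opaque enclosures for three hours before feeding and about 18 hours after, with foil over the cups during the meal. Check temperature and humidity inside. To learn whether light matters in your system, compare dark and lit control cups within one room across several donors, looking for more oocysts in the dark ones.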